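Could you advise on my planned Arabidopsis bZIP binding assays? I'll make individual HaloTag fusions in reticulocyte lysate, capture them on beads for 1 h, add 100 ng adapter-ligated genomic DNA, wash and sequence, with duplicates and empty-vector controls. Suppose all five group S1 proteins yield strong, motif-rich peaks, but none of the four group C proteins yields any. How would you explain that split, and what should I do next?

I start with the protein, which must be translated, captured, dimerized and able to hold DNA through the washes. The five S1 successes show that the lysate, beads, library and sequencing work, so the loss is specific to group C.

Could those fusions be poorly made or misfolded? Group C proteins are longer, and empty-vector controls say nothing about their yield. However, all four would have to fail almost completely while five relatives succeed with the same tag. That is possible, but less likely than a shared property of the group, especially since the bZIP domain needs little elaborate folding.

Dimerization is where I expect the signal to be lost. Group C proteins preferentially pair with S1 proteins and homodimerize poorly, whereas S1 proteins can bind as homodimers. Translated alone, C has no plant partner, so it can sit on the beads while the DNA washes away.

My reading is that group C needs a partner for stable DNA binding under these conditions. I would next co-express each HaloTag-C with S1 proteins carrying a different tag, capture through HaloTag, and include C alone and S1 with empty HaloTag as controls. A quick fluorescent HaloTag-ligand gel would confirm full-length protein. Motif-rich peaks appearing only with the pair would show both that C is functional and that it binds as a heterodimer.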